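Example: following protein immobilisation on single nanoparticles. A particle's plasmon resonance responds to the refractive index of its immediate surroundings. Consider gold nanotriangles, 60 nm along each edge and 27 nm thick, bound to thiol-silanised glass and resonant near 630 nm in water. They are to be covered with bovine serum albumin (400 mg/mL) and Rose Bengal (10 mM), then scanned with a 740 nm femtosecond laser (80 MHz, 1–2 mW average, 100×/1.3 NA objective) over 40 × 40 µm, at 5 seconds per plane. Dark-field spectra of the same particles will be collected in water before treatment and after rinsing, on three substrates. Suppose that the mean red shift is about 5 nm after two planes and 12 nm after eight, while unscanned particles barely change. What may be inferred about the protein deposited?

What the resonance reports is polarisable material within roughly 10 to 20 nm of the gold, weighted towards the tips, together with the particle's own shape. It doesn't identify that material. So I ask what I would see if the laser had immobilised no protein. Albumin and dye could adsorb spontaneously, or survive a poor rinse, and give a shift of a few nanometres. But unscanned particles had the same contact with the solution and barely changed, which rules that out as the main cause.

Could the laser be altering the gold? Femtosecond heating can round the tips, but that shifts the resonance to the blue. It might hide a little deposition, but it would not produce a growing red shift, and 740 nm is well off the resonance peak.

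Could the deposit be Rose Bengal or its photoproducts alone? The dye absorbs near 550 nm and can raise the index at 630 nm, so trapped dye may contribute. However, albumin outweighs it about forty to one, binds it, and is readily cross-linked when it is excited. A protein-free deposit from this mixture seems unlikely. Taking a rough sensitivity of 200 to 300 nm per refractive index unit, 12 nm corresponds to an effective increase of about 0.04 to 0.06, which is reasonable for a thin or hydrated protein coating.

I would infer that scanning leaves rinse-resistant material at the particles, most probably cross-linked albumin containing some dye, and that more accumulates within the sensing volume after eight planes than after two. I would not convert the shifts directly into mass or thickness, or conclude that deposition slows, because material farther from the gold counts for less. The spectra also leave open where the protein sits and whether it remains folded.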